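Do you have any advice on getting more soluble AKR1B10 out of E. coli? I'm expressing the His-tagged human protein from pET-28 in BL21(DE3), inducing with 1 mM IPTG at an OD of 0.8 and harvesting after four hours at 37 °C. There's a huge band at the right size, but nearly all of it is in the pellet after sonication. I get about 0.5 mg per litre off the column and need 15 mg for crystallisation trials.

Lower the induction temperature first, as you're probably making protein faster than it can fold. Grow at 37 °C to an OD of about 0.5, cool to 18 °C for 30 minutes, then add 0.1 to 0.2 mM IPTG and harvest after 16 to 20 hours. AKR1B10 can be made soluble in E. coli, so 15 mg from two or three litres is a reasonable target.

Before scaling up, compare 50 mL cultures at 18 and 25 °C, running equivalent amounts of total, soluble and pellet fractions on a gel. If the pellet also contains most of the host proteins, incomplete lysis is contributing.

Lyse in 50 mM Tris at pH 8, 300 mM NaCl, 10% glycerol, 10 mM imidazole and 0.5 mM TCEP, with lysozyme and nuclease, and sonicate in short pulses on ice. Check the column flow-through too, as the higher yield may need more resin.

If it stays insoluble, try autoinduction at 18 to 20 °C or GroEL/GroES coexpression, then a cleavable SUMO or MBP fusion. I'd leave refolding until last.

Aim for 25 to 30 mg off the nickel column to cover losses during gel filtration and concentration, and add NADP+ before setting up trays, since AKR1B10 is usually crystallised with its cofactor bound.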